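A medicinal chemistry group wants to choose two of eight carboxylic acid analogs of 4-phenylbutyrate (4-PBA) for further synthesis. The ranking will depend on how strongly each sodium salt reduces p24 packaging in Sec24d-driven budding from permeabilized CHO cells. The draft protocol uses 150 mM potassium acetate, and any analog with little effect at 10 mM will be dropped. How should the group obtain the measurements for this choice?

**Question 1. What could make a useful analog look inactive?**

The buffer could. Acetate occupies the B site in human Sec24a crystals grown in 500 mM acetate, on the arginines that bind 4-PBA and p24 signals. Here it would outnumber each analog fifteenfold. It might therefore mask inhibition, though it may bind too weakly to matter in a budding reaction.

**Question 2. How should the screen be set up?**

Use 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2 for the last membrane wash and the reaction, with coat stocks in 500 mM NaCl. Give controls equimolar NaCl, include no-coat reactions, and divide p24 by syntaxin 5 to correct for vesicle yield. As a positive control, 10 mM 4-PBA should roughly halve packaging.

**Question 3. Will this improve the ranking?**

That is unknown, because the two anions have not been directly compared. Chloride does support budding and drug inhibition, and it removes a possible competitor before compounds are discarded. The group should choose its two analogs from the chloride screen.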